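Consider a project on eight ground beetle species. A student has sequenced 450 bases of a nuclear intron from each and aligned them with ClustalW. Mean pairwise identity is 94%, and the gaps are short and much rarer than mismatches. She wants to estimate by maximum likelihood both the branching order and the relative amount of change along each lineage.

Her two aims call for separate analyses.

For branching order, she should set the program to treat gaps as missing data. Modelling indels seems more thorough, and with correct columns it would recover the right tree more often. ClustalW, however, tends to replace gaps with mismatches between unrelated bases. A single-residue indel model takes each merged column as homologous and fits it with events that never happened. At her level of similarity, she should expect the whole gain to disappear, perhaps leaving a deficit of a few percent. High identity and sparse gaps offer no assurance, because a faulty alignment can have almost the same summary statistics as the correct one.

For relative change, she should also run the indel model. It can remain roughly a tenth better in normalized branch score distance, which compares trees after scaling each to a mean branch length of one. She should first confirm that most gaps span one base, since longer gaps are counted as several events and can spoil this benefit.

These expectations rest on limited evidence and may not apply to structural or phylogeny-aware alignments.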